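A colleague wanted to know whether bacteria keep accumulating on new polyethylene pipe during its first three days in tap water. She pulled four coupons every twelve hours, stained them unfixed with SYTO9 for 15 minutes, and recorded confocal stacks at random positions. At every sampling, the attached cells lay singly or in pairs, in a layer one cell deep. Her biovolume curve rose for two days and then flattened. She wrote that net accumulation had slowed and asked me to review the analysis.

Her approach is appropriate, and the reading is reasonable.

A flat biovolume curve can mislead when cells are packed into large clusters. Dye may label only the outside of each cluster, so cells added inside contribute no fluorescent voxels. This can happen even when most of the surface is bare. Such samples call for vertical sections through the clusters and for cell counts or ATP from the same coupons before anyone accepts a plateau.

Her cells, however, lay singly or in pairs, one cell deep, through the final sampling. Each was directly exposed to the stain, and none had overlying material to block the light. There was no interior in which biomass could go unseen, so the ordinary calculation can go ahead.

1. Confirm that staining and acquisition settings were the same throughout, and that each stack spans the whole cell layer.
2. Establish background with a stained sterile coupon, and apply one thresholding rule to all stacks.
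3. Multiply the number of foreground voxels by the voxel volume, then divide by the imaged area. This gives biovolume per area in µm³/µm².
4. Average the fields within each coupon. The four coupons are the replicates, since fields on one coupon share its history.
5. Plot the coupon means against time, and report the change over each day with a confidence interval. The intervals show how firmly the data support a slowdown.

She does not need stronger staining, filled outlines, or a second biomass assay to answer this question. Her wording, net accumulation, is also suitable, because the curve reflects attachment and division minus detachment. I recommended that she keep the analysis, add the intervals, and report the result for the three days she observed.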